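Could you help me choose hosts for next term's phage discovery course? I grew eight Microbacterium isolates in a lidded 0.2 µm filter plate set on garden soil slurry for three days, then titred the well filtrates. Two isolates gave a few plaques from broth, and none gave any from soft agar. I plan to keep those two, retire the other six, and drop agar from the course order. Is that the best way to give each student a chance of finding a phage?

Hold both decisions until you have repeated the run with sealed wells. Under an ordinary lid, wells lose liquid even while touching slurry. That can produce exactly your pattern of weak broth titres and empty agar.

First, compare any remaining well volumes with what you loaded, allowing for what you sampled.

Next, set up all eight isolates in broth and 0.5% agar with 1 mM CaCl2. Fasten adhesive PCR film to every rim without pushing on the membranes, and enclose the plate and slurry in a lidded tray wrapped with Parafilm. Don't substitute unvalidated breathable film. Phages need no evaporative pull, and aerobic hosts can yield them under a seal.

Alongside, run a known phage at 10^6 PFU/mL in its own reservoir. Well titre divided by reservoir titre should approach one without host and far exceed one with it. This control matters because evidence on covers is limited to a single phage and host.

Finally, choose your isolates and media using only wells that held their volume. Keep agar meanwhile, as some phages yield much better in it.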